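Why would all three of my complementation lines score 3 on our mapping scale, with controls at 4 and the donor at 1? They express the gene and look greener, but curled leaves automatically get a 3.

Most likely your scale is hiding partial complementation. If any curling forces a 3, a plant can lose all its yellowing and still score no better. Three independent lines looking greener suggests the gene does something, while the donor's 1 may also depend on a second locus that limits curling.

Rescore the plants or photographs blind, grading yellowing and curling separately from 1 (absent) to 5 (severe throughout), and report that alongside the original score. Don't sum the grades or take the worse one. Compare each with the susceptible controls, since one gene needn't match the donor. Then measure pathogen load by qPCR or ELISA in matched young leaves from the lines, controls and donor. Reproducibly lower load with less yellowing would mean resistance with incomplete protection, whereas greener leaves at the same load would suggest tolerance.

Check uninoculated transgenics too. If they curl, the construct itself is the likely cause, and I'd try the native promoter or weaker expressers. If they're flat, the other possibility is insufficient dose, so compare expression with the donor and test homozygotes. Curling that eases as expression rises would point that way.

For the next run, name yellowing as your main readout in advance and score on several dates, as green lines can yellow later. Use ten to fifteen plants per line, with null siblings, mocks and, if available, a near-isogenic line carrying the donor interval. That line is a fairer benchmark than the donor. If it also curls, your gene may explain the whole locus. If it stays flat despite comparable expression, look for a second gene in the interval. Any recombinants noted as green but curled would help locate it.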